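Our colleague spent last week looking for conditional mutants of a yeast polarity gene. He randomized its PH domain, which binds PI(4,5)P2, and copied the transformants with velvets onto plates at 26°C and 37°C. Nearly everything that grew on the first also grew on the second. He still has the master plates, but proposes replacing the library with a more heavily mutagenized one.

The targeted domain binds a lipid that becomes more abundant with heat. That increase may prop up a damaged pocket, which could explain why some such mutants grow at 37°C although they fail at 35°C. His library may therefore already contain usable alleles. Before rebuilding it, he should replicate all the masters to 26°C, 35°C, and 37°C, wait two days, and pick colonies that grow cool but fail at either higher temperature. Nobody knows how widespread this reversal is, but rescreening will cheaply show whether it hid anything here.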